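Cells being dissociated on ice still switch on heat shock genes, I read today. Chilling slows transcription without stopping the reaction to being pulled apart. Anyone who treats a cold digest as the undisturbed baseline for RNA sequencing will credit the tissue with too much stress gene expression.

I also read about drugs that stall ribosomes to hold their partners in place for imaging. A long, strong dose can instead reduce the association being measured, probably because the cell stops initiating translation. In both cases, a step meant to secure a faithful reading changes what there is to read.

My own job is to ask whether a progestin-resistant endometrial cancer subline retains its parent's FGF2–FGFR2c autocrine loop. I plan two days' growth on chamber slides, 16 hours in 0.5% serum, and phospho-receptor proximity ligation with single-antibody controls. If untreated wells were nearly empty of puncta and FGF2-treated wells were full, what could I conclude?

My well-meant step, corresponding to the ice and the drug, is starvation. It lowers background, but can also suppress the cells' FGF2 and leave the receptor fully responsive. I could conclude that the receptor works. To report that resistance abolished the loop might be to describe my own medium change. Other labs find FGF loops that persist without serum in other cell types, so I have to test this subline.

I'll compare parent and subline in fresh 10% serum, with 0.5% alongside for the same 16 hours. Both conditions need FGF2 staining, plus wells given 300 nM infigratinib for 30 minutes to show that puncta reflect FGFR activity. If ligand and basal signal drop together on starvation, I'll judge the loop from the full-serum wells.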